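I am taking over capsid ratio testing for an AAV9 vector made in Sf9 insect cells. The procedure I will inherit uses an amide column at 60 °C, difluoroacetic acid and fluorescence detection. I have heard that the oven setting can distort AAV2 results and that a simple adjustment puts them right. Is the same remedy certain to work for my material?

No, I can't count on it, although it is cheap to try. With HEK293-derived AAV2 injected undenatured, a 60 °C column lets VP1 overlap VP2 and surrender some of its area. The ratio reads about half as large, sometimes with the ranking reversed, and running at 25 °C gives nearly complete separation. My vector differs in both serotype and host, so its proteins may respond differently or may already separate well when hot.

I will inject one sample three times at 60 °C and three times at 25 °C, leaving everything else alone. For each run, I will note the depth of the valley between VP1 and VP2, their area ratio, and their combined fraction of the capsid protein signal. Agreement among the hot replicates won't settle anything, because misassigned area repeats too.

If cooling gives a deeper valley and a different ratio while the combined fraction holds steady, I will move the procedure to 25 °C. Otherwise, I will leave the inherited setting in place.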